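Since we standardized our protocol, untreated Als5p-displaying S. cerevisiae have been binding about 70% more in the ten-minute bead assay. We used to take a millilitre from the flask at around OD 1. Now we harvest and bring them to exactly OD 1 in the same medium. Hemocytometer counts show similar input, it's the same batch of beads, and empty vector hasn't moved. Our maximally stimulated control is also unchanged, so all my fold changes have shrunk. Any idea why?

My best bet is that the new harvest step is activating your untreated cells. Shear makes Als5p cluster into amyloid-like surface patches that bind more strongly, and one spin with gentle resuspension can cause a rise this large without any vortexing. That would raise the baseline while leaving empty vector and the maximum unchanged.

Split one flask three ways: sample directly as before, spin and resuspend in the original supernatant, and spin and resuspend in fresh medium. Assay each with and without stimulation. If both spun baselines rise, it's handling. If only the fresh medium sample rises, look at restored sugar or pH, since even the same recipe changes as cells grow.

The simplest fix is to grow slightly past OD 1 in buffered medium and dilute without pelleting, using cell-free spent medium if the medium matters. Mix by gentle inversion, use wide-bore tips, and read OD on a separate aliquot so the assay cells never get vortexed.

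If you must pellet, try 500 to 1,000 g for three minutes, resuspend gently, and compare rests of 0, 30 and 60 minutes to see whether the baseline recovers. Neither slower spins nor resting is sure to work, so accept the procedure only if binding matches never-centrifuged cells from the same flask.

Report absolute binding alongside fold change, and keep results from the two protocols separate.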